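In cultured liver cancer cells, knocking out an antioxidant regulator can erase the lipid peroxidation response to a Pt(IV) prodrug nanoparticle aimed at that regulator. Expect a roughly fourfold rise in parental cells and none above the knockout's already raised baseline, while free cisplatin raises peroxidation in both. The usual conclusion, that the prodrug acts through the deleted target, does not follow, even when the assay has headroom. Your best bet is to suspect that the knockout receives less active drug.

The likely reason is slower activation, because Pt(IV) must be reduced to release its payloads and the regulator also controls cellular reductants. However, cisplatin is not a like-for-like comparison: the nanoparticle enters by endocytosis, carries an inhibitory ligand and delivers about ten times more platinum to parental cells. Lower uptake or target loss could also be responsible.

Expect about half the normal glutathione in the knockout, but treat that only as context. Low levels do not establish impaired activation, nor do normal levels exclude it, because Pt(IV) reduction in live cells can depend on protein cysteines instead. The knockout also has less cystine transporter, which could slow that route. Release by glutathione in buffer does not identify the cellular reductant.

The pattern holds for a cisplatin–glycyrrhetinic acid nanoparticle in Nrf2-knockout HepG2 cells at 5 μM for 48 hours. It does not extend to viability at 96 hours, when the knockout is more sensitive, so a complete activation block is unlikely. Check before relying on it with other prodrugs, cells or genes. The usual interpretation remains reasonable for drugs needing no activation, or when uptake and release are unchanged.

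Results differ between labs on whether Pt(IV) drugs need glutathione and how strongly such knockouts respond to cisplatin. Anyone inferring mechanism should first run vehicle, prodrug and cisplatin together in their own parental and knockout cells. If both drugs fail in the knockout, look for an assay ceiling or general resistance; if only the prodrug fails, measuring uptake and release is the deciding test.

Add free ligand and cisplatin plus ligand at matched doses, and report baselines alongside fold changes. Overexpressing the target is a workable second test, though a smaller response could reflect general antioxidant protection. Measure uptake as total cellular platinum. For release, measure intact prodrug and freed ligand by liquid chromatography–mass spectrometry. Sample at several times. Comparable uptake and release support target dependence, while lower values mean you must match active-drug exposure before judging the target.

By default, include free cisplatin and measure uptake and release in each genotype, whatever the glutathione level. Until then, report only that the response is absent in the knockout.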